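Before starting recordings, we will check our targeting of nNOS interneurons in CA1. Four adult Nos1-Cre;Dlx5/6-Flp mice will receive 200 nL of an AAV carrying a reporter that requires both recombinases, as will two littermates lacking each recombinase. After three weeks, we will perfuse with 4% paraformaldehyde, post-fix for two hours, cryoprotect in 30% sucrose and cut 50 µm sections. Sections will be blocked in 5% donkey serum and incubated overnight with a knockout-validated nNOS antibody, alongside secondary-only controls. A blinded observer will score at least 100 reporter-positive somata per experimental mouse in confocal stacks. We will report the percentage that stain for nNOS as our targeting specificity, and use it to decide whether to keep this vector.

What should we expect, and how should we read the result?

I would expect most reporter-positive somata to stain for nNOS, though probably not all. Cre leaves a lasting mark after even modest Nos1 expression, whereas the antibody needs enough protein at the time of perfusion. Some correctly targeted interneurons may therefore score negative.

Could the preparation enlarge that shortfall? The reporter and the antibody need not tolerate fixative equally, and all your tissue gets the same treatment, so no control would expose a loss. Even a few brightly stained neurons would say little about weaker ones.

Principle takes us only as far as that suspicion. Limited experimental evidence on nNOS in hippocampus indicates that ordinary 4% paraformaldehyde can conceal it in many expressing cells, probably by masking epitopes. Specific labelling may then show well under half overlap, and trimming the post-fix is not a dependable remedy.

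Before judging the vector, prepare some injected animals with brief fixation in 1% paraformaldehyde throughout, including any perfusion, and stain their sections alongside the 4% material. Embed this softer tissue in agarose for cutting. The size of the gain with your antibody is uncertain, but a clear rise would implicate fixation. Base your decision on the lightly fixed tissue and the littermates, treating even that percentage as a minimum estimate of specificity.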